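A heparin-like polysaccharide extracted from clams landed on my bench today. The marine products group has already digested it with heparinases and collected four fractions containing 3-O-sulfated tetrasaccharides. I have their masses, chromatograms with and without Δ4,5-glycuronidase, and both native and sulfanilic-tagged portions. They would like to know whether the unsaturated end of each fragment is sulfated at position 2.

A sulfate at that position reveals itself in two ways: Δ4,5 2-O-sulfatase removes it, and it pulls the absorbance maximum near 232 nm about 2 nm shorter. I need those signs because the existing chromatograms cannot establish sulfation. Glycuronidase frequently spares 3-O-sulfated tetrasaccharides whose 2-OH is free.

For each fraction, I'll dilute 100 µL of tagged material fourfold with 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of sulfatase alone for 24 hours at room temperature. I also want an enzyme-free tube and a known sulfated control.

My criterion is depletion of the parent, with matching growth of a differently retained species 79.96 Da lighter. For doubly charged ions, that means 39.98 in m/z after adduct correction. If nothing moves, the position is probably free.

Next I'll measure the native compounds against sulfated and unsulfated references under identical conditions. Any disagreement stays tentative. Experience with these tests is limited and comes from mammalian heparin, so an important new clam structure will need a standard or NMR.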